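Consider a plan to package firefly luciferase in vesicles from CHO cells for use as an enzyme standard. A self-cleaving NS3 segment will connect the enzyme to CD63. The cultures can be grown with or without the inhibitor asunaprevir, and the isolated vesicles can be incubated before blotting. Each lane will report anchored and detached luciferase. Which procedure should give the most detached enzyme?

The detached band equals cleavage without warming, including any during isolation or lysis, plus cleavage added by warming. For Cre from suspension 293 cells, asunaprevir nearly eliminates the first term, and the second is negligible through 72 hours, with or without drug. Inhibiting and then warming therefore leaves cargo tethered, while drug-free production yields cleaved cargo and some fusion.

Neither term is established for luciferase in CHO cells. Blot equal vesicle amounts made with and without drug, before and after warming. Choose drug-free, unwarmed production unless another condition gives more detached enzyme.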